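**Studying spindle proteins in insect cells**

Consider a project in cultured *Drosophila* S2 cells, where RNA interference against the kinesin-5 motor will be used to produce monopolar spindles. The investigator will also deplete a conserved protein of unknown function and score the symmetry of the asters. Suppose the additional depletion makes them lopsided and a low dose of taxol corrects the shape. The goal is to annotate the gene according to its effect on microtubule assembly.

The appropriate first annotation is involvement in spindle microtubule dynamics. Although a lopsided aster corrected by taxol suggests that a growth restraint has been removed, a promoter's absence can look identical. This is known for DRG1 in human HeLa cells treated with monastrol.

The pattern may not carry over to flies, and laboratories have obtained mixed results. The investigator should therefore compare plus-end speeds directly, following EB3 comets in mitotic S2 cells with and without the candidate. The faster-growth interpretation stands only if depletion raises comet speed, and it then describes the depleted cell without identifying the protein's own activity.

That activity is established separately. Purified protein is incubated with tubulin and GTP to see whether it induces filaments where controls form none, or reduces them where controls assemble. Chilling and pelleting show whether it protects polymer. Finally, depleted and control cells are chilled and rewarmed, with spindle volume measured from time zero to account for surviving microtubules. Once biochemical and cellular evidence coincide, add the direction to the annotation.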